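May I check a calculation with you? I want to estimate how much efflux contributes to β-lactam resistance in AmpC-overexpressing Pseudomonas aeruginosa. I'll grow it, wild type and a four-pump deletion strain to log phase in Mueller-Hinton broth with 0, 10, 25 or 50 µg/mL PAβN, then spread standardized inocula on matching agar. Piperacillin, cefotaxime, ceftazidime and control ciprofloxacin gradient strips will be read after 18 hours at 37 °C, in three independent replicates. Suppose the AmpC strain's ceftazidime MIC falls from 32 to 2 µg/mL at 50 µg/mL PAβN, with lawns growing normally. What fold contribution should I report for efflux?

The arithmetic gives 32/2, or sixteenfold, but an MIC registers only whether enough ceftazidime reaches its penicillin-binding proteins to stop growth. That depends on entry across the outer membrane, hydrolysis by periplasmic AmpC and efflux, and a change in any of them moves the same endpoint.

PAβN is a cationic amphiphile that permeabilizes the P. aeruginosa outer membrane at tens of micrograms per millilitre, as well as inhibiting pumps. This matters especially in an AmpC overproducer. The enzyme hydrolyses ceftazidime slowly and protects the cell because drug enters slowly too. A leaky membrane admits drug faster and can let AmpC escape, so it could plausibly account for much or all of the shift. By comparison, pump loss would be expected to give only a modest change, roughly twofold to fourfold or less, where AmpC dominates resistance.

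Normal lawns argue against outright toxicity, but cells can grow well with a compromised barrier. A fall in ciprofloxacin MIC would be compatible with pump inhibition without showing why ceftazidime changed. Even if efflux contributed nothing, the AmpC strain could therefore give these results. The deletion strain is more informative, since further sensitization there indicates action beyond those four pumps. However, unless it also overproduces AmpC, its MIC may already be too low to reveal the full effect.

The result should be reported as a sixteenfold potentiation of ceftazidime by 50 µg/mL PAβN, with no fold contribution assigned to efflux. Permeabilization probably explains a substantial part. Measuring efflux requires deleting the pumps in the AmpC-overexpressing background and comparing MICs without PAβN, after confirming similar AmpC activity. Sensitization to vancomycin, increased nitrocefin hydrolysis in cell-free supernatant, and reversal by roughly 1 mM added magnesium would each support membrane damage as the cause.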